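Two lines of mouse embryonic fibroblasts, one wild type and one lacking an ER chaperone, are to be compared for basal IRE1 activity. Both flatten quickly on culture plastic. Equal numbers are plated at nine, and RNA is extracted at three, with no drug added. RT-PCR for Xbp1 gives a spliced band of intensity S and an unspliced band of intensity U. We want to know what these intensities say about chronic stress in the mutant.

Start from the measured fraction, F = S/(S + U). It counts spliced transcripts regardless of what activated IRE1. Write it as F(t) = B + P(t), where B is the resting fraction and P(t) is any excess caused by plating t hours earlier.

In MC3T3-E1 cells, P is substantial, peaks near 6 hours and vanishes by 24 hours. It tracks spreading and persists when EDTA replaces trypsin.

The difference between our lines is then ΔF = ΔB + ΔP. We want ΔB, but simultaneous plating does not guarantee that ΔP is zero, since the mutant may spread or respond differently. A harvest at 6 hours cannot separate these terms.

It follows that we should let P decay. Seed both lines on identical plastic, wait at least 24 hours, and harvest them together while subconfluent. Then F should approximate B.

Because P is uncharacterized in these fibroblasts, sample each line at 3, 6, 9 and 24 hours in three independent experiments. Accept a harvest time only when F has settled to that of the same line undisturbed for about 48 hours.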